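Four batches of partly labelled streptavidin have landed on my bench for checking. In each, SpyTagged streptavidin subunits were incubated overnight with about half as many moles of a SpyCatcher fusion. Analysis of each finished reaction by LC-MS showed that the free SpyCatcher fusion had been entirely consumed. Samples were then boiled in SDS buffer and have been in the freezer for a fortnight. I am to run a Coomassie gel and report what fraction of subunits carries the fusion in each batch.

My first thought is whether these tubes could have changed while waiting. There is some evidence that SpyCatcher and SpyTag can carry on coupling after being boiled in SDS, which would inflate a band shift. That requires both unreacted partners to be present, though. These batches have spare tag, but their SpyCatcher was used up before denaturation, and a SpyCatcher that has formed its bond cannot react again. I can use the frozen samples and read the gel in the ordinary way.

I will thaw the tubes, reheat them at 95 °C for five minutes and spin them briefly. Thorough heating is useful here because streptavidin tetramers are very stable, and I want to count individual subunits.

All four batches can go on one gel, with a marker and a lane of each starting protein to identify the bands. I will load two different amounts of each batch so that I can check that the signal scales with the load. After staining and destaining evenly, I will take an unsaturated image and subtract the local background.

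In each lane I need the intensity of the conjugate, C, and of the unshifted subunit, U. Coomassie signal roughly follows protein mass, so I will divide each by its molecular mass, Mc or Mu. The fraction of subunits labelled is then (C/Mc)/(C/Mc + U/Mu).

As a cross-check, I can calculate 1 − U/U0, taking U0 from a lane with the same total amount of unreacted tagged streptavidin. The two estimates should be similar, and the mixing ratio leads me to expect something near one half. If they disagree, I will look at loading and staining first.

I will report the result for each batch as its estimated labelled fraction. Nothing here calls for repeating the reactions or setting up a storage test.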